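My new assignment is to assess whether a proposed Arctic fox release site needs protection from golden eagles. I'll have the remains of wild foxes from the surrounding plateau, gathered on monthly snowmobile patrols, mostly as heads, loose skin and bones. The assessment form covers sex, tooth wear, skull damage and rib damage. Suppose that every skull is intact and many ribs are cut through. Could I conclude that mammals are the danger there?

I would be inferring how something ended from leftovers that others have since worked over. In any such record, the last visitor's marks are the plainest, while those of the first may have vanished. What lasts best needn't have been marked by the original event at all.

On the plateau, feeding will have removed much of the flesh that could show a fatal grip. The skull lasts, but although eagles puncture it in some other prey, they can kill an Arctic fox and leave it unbroken. They can also sever ribs as they eat. So my supposed result fits eagle predation perfectly well, and I could end up recommending ground fences against a threat from the air.

I couldn't draw that conclusion, and the form needs more on it. Each mouth should be opened first, because feathers can remain there, probably from a defensive bite, after the wounds have been eaten. I'll photograph them in place, keep them apart from loose feathers and get them identified. Eagle feathers there, with no sign of another killer, will mean probable eagle predation, while an empty mouth will exclude nothing. Next I'll turn over the skin of the upper neck and shoulders in search of talon punctures that bled. I'll attribute cut ribs to a mammal only if they bear tooth marks, and even then only as evidence of who fed.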